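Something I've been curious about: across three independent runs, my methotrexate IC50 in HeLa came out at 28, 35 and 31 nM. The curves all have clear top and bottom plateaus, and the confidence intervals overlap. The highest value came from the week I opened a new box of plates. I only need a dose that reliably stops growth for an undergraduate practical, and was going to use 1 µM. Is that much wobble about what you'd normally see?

Yes, that's normal, and better than many people manage. Independent IC50 measurements in cells often differ by twofold, whereas yours all fall within about 12% of their 31 nM mean. With clear plateaus and overlapping confidence intervals, there's no reason to suspect the new plates.

Your 1 µM dose is a sensible choice. It's about 30 times the IC50, so provided it sits on the bottom plateau of your curves, this much variation won't affect the result.

For the practical, keep the same medium, serum, seeding density and exposure time, since thymidine and hypoxanthine in medium or serum can rescue cells from methotrexate. Include a vehicle control, and tell the students to expect fewer cells rather than empty wells, because growth stops before the cells die.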